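Search every corner of the slide, a dermatologist might think, and any scabies on it will turn up. Yet scraping often leaves only severed legs and slivers of eggshell, which a checklist of mites, eggs and droppings ignores. Thoroughness cannot rescue a method whose definition of the target is too narrow.

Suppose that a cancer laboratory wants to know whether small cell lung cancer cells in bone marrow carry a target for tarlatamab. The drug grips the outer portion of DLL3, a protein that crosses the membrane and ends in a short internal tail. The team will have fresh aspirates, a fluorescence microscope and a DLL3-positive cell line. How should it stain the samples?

An antibody is a checklist with one entry, and it skips whatever fails to match. If that entry is the tail, a remodelled protein could go the way of the severed legs, and a usable target would be declared absent.

There are hints of this in blood, where tumor cells can be tail-negative although the cancer responds, probably because their RNA is spliced differently. Marrow may or may not behave alike, and the cell line cannot say.

The team should choose an antibody matched to the drug's binding site, validate it with their fixative, and save some RNA. If they must start with a tail antibody, a blank should read "cytoplasmic epitope not detected" until they have stained the outer domain and sequenced the RNA encoding the tail.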